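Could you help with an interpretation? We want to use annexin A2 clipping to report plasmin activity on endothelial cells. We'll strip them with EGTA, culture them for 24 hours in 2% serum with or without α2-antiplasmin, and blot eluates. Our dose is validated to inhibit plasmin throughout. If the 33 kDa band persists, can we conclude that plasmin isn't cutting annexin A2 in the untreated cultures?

Inhibitor failure would be most people's worry, but your validation covers that.

The difficulty is judging one contributor by an outcome that others could maintain. Think of vinculin, an adhesion protein latched shut at two points. Loosening one latch leaves it too closed to form droplets with talin, though both latches matter. If plasmin is one latch and another protease the second, a persistent band would make you dismiss real plasmin activity.

So no, you can't. In these cultures a chymotrypsin-like enzyme, probably from serum, can produce most of that band, and plasmin's fragment runs almost on top of it.

Compare no inhibitor, 0.66 µM α2-antiplasmin, 30 µM fresh chymostatin, and both. Only the pair should preserve nearly everything at 36 kDa. Fragments that survive chymostatin but disappear when α2-antiplasmin joins it show what plasmin cuts with the other enzyme blocked, which may exceed its share in untreated cultures.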